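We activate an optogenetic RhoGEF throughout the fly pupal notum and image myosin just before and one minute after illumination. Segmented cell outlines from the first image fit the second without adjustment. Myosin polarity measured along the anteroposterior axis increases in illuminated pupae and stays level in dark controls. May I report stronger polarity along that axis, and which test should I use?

Your outlines still fit after illumination, which means the junctions have not turned. Axis-based scores can mimic recruitment when a pull rotates myosin-rich junctions towards the axis, but with unchanged geometry your increase reflects changed intensities.

Keep your score and report the increase. Calculate after minus before for each pupa, then compare those changes with the dark controls using Welch's t-test and a confidence interval. Findings on how deformation affects myosin differ among laboratories, so repeat the outline overlay before interpreting any later frames.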